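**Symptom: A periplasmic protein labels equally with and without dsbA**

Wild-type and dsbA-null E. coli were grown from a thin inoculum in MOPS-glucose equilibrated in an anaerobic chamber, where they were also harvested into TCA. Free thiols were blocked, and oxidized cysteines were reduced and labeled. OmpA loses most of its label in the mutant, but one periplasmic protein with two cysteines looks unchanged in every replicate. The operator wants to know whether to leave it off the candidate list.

**Likely explanation.** The protein probably does not need DsbA to reach its steady-state oxidation under these conditions.

An unchanged spot can mislead when cells are aerated, because some substrates then acquire disulfides without DsbA quickly enough to conceal the defect. That situation calls for regrowing both strains in completely filled, sealed tubes. These cells, however, grew and were acid-quenched in an anaerobic chamber. There was essentially no oxygen to drive that reaction, and the strong loss of OmpA label agrees. Filled tubes would add nothing, so analyze the existing gels in the ordinary way.

**Action.**

1. Confirm that the spot is well resolved and that its label and stain signals are above background and below saturation.
2. Normalize both signals to several abundant cytoplasmic proteins, such as EF-Tu, GapA and GroEL. Avoid using total label, since much of it belongs to DsbA substrates and falls in the mutant.
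3. Divide normalized label by normalized stain for the spot in each sample.
4. Divide the wild-type value by the mutant value for each replicate.
5. Inspect the stain separately. A substrate lacking its disulfide may be degraded, leaving a faint spot made up of oxidized survivors.
6. If abundance is steady and the ratio stays near 1, leave the protein off the list. Retain spots with reproducible ratios of at least 1.5, and check them for envelope localization and conserved cysteine pairs.

**Reporting.** State that the protein showed no detectable DsbA dependence at steady state during anaerobic growth. Whether DsbA speeds up its oxidation is a separate question that a pulse-chase assay could address. No new cultures are needed for the present decision.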